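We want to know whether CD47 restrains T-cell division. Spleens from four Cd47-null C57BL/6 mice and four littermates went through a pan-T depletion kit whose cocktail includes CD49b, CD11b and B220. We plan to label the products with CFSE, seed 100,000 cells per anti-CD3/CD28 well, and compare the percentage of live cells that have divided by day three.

Stain both genotypes for CD3, CD4, CD8 and NK1.1 before labeling and again at harvest. The reason follows from how the wells are filled.

Depletion removes only what its antibodies bind. Immature NK cells lacking CD49b, CD11b and B220 therefore stay, and Cd47-null spleens hold more of them. Plating N cells with CD3+ fraction p delivers N × p T cells, so your target requires N = 100,000/p.

The passengers still reach the culture, where they divide, especially those from knockouts. Let f be their fraction at harvest, C their divided fraction, and T the divided fraction of T cells. Adding the two contributions gives:

Ungated divided fraction = (1 − f) × T + f × C.

The error is thus f × (C − T). Genotype can change both f and C, creating a difference even when T is identical. Obtain T directly from NK1.1-negative CD4+ and CD8+ gates, since activation lowers CD3.

The error's usual size is unknown, so compare your gated and ungated values. Confirm any remaining difference with sorted cells, because gating cannot undo effects on neighbors.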